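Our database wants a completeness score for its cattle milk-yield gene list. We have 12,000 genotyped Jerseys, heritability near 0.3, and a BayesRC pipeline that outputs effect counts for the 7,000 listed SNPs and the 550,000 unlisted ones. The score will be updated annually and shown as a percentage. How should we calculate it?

**Best answer:** Any such score asks a model to apportion many faint contributions between a few predictors and a crowd of their correlates. Unable to pinpoint them, it may hand many to the crowd. Unlisted SNPs inherited along with listed ones can thus lower the listed percentage, making a finished catalogue look full of gaps.

BayesRC can leak like this from a perfect list. In simulated cattle, a complete annotation may keep over nine tenths of the fitted effects or only about a sixth. Thousands of small unlisted effects could therefore reflect leakage, real omissions or both.

Make a calibration series on your Jersey genotypes, matching heritability, sample size and class sizes. Simulate traits with, say, 100%, 75%, 50% and 25% of causal variants on the list, and refit replicates. Publish as your score the range of percentages that reproduce the real counts by class and component. If it includes 100%, state that the counts show no definite omissions but cannot prove completeness.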